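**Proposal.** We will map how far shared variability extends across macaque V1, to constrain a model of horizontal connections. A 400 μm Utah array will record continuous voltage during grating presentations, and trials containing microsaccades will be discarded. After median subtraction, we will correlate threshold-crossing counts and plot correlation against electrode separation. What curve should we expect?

**Review.** Most readers will ask about small eye movements, but your trial exclusion addresses that. My concern is that distance governs both how sources interact and how much interference their sensors share. When common interference triggers two sensors at once, their tallies covary even if the sources are independent.

Here, local background voltage survives the median and can carry nearby electrodes over threshold together. Expect a falling curve, then, but possibly too high, so that your model credits horizontal connections with an electrical effect. Evidence on the size of this is thin.

Neither 400 μm spacing nor clean waveforms excludes such inflation, so whiten across channels before detection. Run ZCA once to flag events above 3σ, recompute the covariance without them, and whiten the full recording with that estimate. Start the negative threshold at 6σ. Plot correlations and ±0.5 ms coincidences against distance for both pipelines, matching rates if they drop. Fit the model only once the excess coincidences have largely gone.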